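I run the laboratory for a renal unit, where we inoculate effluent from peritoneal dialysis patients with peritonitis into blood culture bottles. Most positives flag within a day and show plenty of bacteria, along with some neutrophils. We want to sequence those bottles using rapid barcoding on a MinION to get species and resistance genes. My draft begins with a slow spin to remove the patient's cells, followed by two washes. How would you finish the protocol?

I would first delete the spin and washes. A flagged bottle is already an enrichment culture. With blood as the inoculum, so little host DNA remains that eliminating it raises microbial data only about 1.6-fold. Host-removal steps, even a simple spin, can leave you with extracts that wreck a run.

Instead, feed 1–1.5 mL of broth, within a day of flagging, directly into an inhibitor-removing extraction, namely the complete QIAamp BiOstic Bacteremia protocol. Quantify with a fluorometer. Accept DNA whose A260/230 reaches 2.2 and whose A260/280 reaches 1.8. Otherwise, purify it with 1.8× AMPure XP beads, retest, and withhold anything still impure, because every barcode uses the same pores.

Load about twelve samples at 200 ng each and let software remove the patient's reads. Collect 25 genome lengths of sequence per organism for resistance genes, and keep doing susceptibility tests.

I am extrapolating from blood, so try several effluent bottles and blanks first, checking pore health and agreement with culture. Your human base fraction, h, caps the benefit of depletion at 1/(1−h). Revisit it only if that DNA prevents adequate coverage.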